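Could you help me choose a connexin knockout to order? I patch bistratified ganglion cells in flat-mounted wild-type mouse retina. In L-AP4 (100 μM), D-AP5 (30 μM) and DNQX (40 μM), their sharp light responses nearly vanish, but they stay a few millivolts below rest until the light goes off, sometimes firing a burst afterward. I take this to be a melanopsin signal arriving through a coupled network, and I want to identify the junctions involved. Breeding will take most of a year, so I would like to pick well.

Test the response with 1 μM ACET before you order any mice. A sustained hyperpolarization with an offset burst is what a partly working OFF pathway would produce. OFF bipolar cells receive cone input through kainate receptors containing GluK1, which 40 μM DNQX may block incompletely. Light would withdraw the remaining excitation, and darkness would restore it. ACET selectively antagonizes these receptors.

1. Hold each cell through four conditions: control medium, L-AP4, added D-AP5 and DNQX, and finally added ACET. Keep your present concentrations. Include cells that look purely ON, since L-AP4 can uncover OFF input.
2. In every condition, give 15-second steps from about 11 to 13.5 log photons/cm²/s.
3. Subtract baseline from the voltage in the last five seconds, following the lower envelope so that spikes do not distort it. Examine offset separately. Losing the sharp transients does not prove blockade.
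4. Keep other cells in the three drugs for the same total time, so that slow wash-in cannot pass for an ACET effect.

If the hyperpolarization changes little with intensity and largely disappears only with ACET, treat it as OFF leakage. It would then give you no reason to breed a connexin knockout.

The signal worth pursuing is a depolarization that survives ACET, needs roughly 12 log photons/cm²/s, builds slowly, grows with intensity and fades over many seconds. If you find one, use melanopsin staining and tracer coupling to assess whether it is relayed, and let the identity of the coupled cells guide your choice of line.

The evidence for leakage is narrow, the receptor location is inferred, and labs report mixed results, so let your own voltage recordings decide. A quiet multielectrode recording cannot replace them, because a small hyperpolarization may leave no mark on population spiking.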